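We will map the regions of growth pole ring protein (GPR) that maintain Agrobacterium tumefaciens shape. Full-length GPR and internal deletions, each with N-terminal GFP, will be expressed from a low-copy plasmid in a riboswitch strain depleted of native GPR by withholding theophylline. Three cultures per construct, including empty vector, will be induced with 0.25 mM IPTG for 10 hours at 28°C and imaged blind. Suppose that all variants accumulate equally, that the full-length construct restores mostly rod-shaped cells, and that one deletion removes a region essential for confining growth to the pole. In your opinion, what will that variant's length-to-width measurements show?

Agrobacterium maintains its rod shape by adding wall at one pole. When growth is no longer confined there, cells widen and become rounded, so their length-to-width ratio falls.

A misleading result would most plausibly be a defective variant that still appeared rod-shaped. Residual native GPR or inherited wall could preserve shape, but ten hours allows roughly three to five doublings, and the empty-vector cells would expose inadequate depletion. What that control cannot see is a trace of native GPR assembling with the deletion protein and restoring its function. This would require a small, diminishing pool to compensate for an abundant protein lacking an essential region, making full rescue unlikely.

Alternatively, ectopic growth could produce branches whose measured length conceals the defect. That would have to dominate the population, whereas loss of GPR function mainly causes rounding, and branches would be obvious in the images. Equal accumulation and rescue by the tagged full-length protein also argue against instability or GFP as explanations.

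The variant should therefore show a clearly lower length-to-width ratio than the full-length construct, shifted towards 1 and resembling the empty vector. Cells will be wider and rounder, with some irregular forms and a few remaining rods.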